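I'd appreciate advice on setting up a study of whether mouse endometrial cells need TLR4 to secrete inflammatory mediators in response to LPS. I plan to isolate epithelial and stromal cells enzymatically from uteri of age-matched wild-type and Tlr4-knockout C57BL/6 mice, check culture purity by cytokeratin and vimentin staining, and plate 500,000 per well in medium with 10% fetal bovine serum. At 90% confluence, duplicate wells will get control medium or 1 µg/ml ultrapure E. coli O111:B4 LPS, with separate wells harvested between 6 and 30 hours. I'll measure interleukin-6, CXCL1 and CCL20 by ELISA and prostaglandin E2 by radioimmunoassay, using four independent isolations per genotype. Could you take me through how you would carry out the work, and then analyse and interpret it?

Ultrapure LPS signals through TLR4 and MD-2, helped by serum LPS-binding protein and CD14. Deleting Tlr4 leaves other receptors and their shared signalling machinery intact, so general unresponsiveness is an unlikely explanation for a silent knockout.

Process both genotypes in parallel, confirm purity, and treat each cell type at matched confluence. Collect treated and control supernatants at each time, spin, freeze, and assay within the standard curves. Average duplicates, giving n = 4, and model log concentrations by genotype, treatment and time, with isolation as a random effect. The key test is the genotype-by-treatment interaction. Induction in wild types that is absent in knockouts shows that the mediator's response requires TLR4.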